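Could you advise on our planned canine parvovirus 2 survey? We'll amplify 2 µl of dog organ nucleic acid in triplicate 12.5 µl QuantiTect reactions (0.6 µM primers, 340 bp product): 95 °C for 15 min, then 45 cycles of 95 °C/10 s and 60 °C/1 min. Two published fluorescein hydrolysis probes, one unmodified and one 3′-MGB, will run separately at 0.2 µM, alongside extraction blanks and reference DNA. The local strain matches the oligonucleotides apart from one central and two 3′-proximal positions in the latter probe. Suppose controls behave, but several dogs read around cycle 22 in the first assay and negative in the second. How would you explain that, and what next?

A hydrolysis probe gives signal only if it is bound when the polymerase reaches it. A minor groove binder lets a short probe bind at 60 °C, but each mismatch then costs a large share of the duplex's stability, particularly near the 3′ end where the MGB sits. One mismatch can be enough to discriminate alleles. Three, including two in that region, will very probably drop the melting temperature well below your annealing temperature, so product accumulates without fluorescence.

Those dogs are therefore almost certainly positive for parvovirus DNA, and the MGB results are false negatives. A signal at cycle 22 indicates abundant template, far from the detection limit. Inhibition is implausible because the same extracts amplify in the same chemistry with the other probe, and clean blanks argue against contamination. The reference DNA shows only that the MGB probe detects the reference sequence.

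To confirm this, run the negative MGB reactions on a gel, away from your PCR setup area. You should see the 340 bp product despite the flat traces. Sequence it from several discordant dogs to verify its identity and the three substitutions. Use the unmodified probe for the survey, and either drop the MGB probe or redesign it against the local sequence and revalidate it. Do not require both existing assays to be positive, because that would systematically miss dogs carrying the local strain.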